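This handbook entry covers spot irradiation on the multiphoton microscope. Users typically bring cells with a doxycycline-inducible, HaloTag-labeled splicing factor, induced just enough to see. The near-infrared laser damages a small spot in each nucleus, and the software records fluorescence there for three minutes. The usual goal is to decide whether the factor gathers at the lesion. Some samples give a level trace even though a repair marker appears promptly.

Most users first try a brighter dye. That improves detection but frees no protein, and a factor occupied in splicing may have few molecules available to relocate.

1. Raise induction about two- to fourfold in one dish, recording brightness before damage. Extra expression can supply a surplus.
2. At low induction, compare vehicle, 50 μM DRB and 100 nM spliceostatin A separately. Inhibiting transcription or splicing can release working molecules. Treat for about an hour, since day-long exposure can deplete repair proteins.
3. Image immediately after equal laser doses. Subtract background and calculate [spot(t)/spot(before)] / [nucleus(t)/nucleus(before)] to correct for fading. Use undamaged spots and HaloTag alone to judge departures from one.
4. If extra induction and both drugs reveal accumulation, suspect limited supply. Evidence for this comes from one factor in one cell type, so check for faster photobleaching recovery in treated, undamaged nuclei.
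5. Score subunits individually, because inhibitors can also deepen exclusion.
6. Report the conditions, because induced accumulation does not establish normal endogenous behavior.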